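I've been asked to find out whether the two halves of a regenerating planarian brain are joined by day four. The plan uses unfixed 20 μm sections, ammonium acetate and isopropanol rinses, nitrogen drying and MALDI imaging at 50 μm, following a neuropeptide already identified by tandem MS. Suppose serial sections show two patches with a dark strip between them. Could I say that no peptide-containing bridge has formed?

I might ordinarily doubt the peak assignment, but tandem MS has dealt with that. What bothers me is that my evidence would be a gap, in something tender that has been soaked and then dried. Wet porous things can open gaps of their own, because the departing liquid drags on the walls around it.

For me that means isopropanol leaving young, unfixed tissue. Rinsed planarian sections do crack under nitrogen, probably for this reason, and the damage is enough to affect a 50 μm image. A tear at the midline would make a joined brain look divided, and I would date the connection too late.

Swapping to the desiccator would still leave cracks. I'll take the sections straight from isopropanol into supercritical CO₂ drying, which minimizes them and leaves the neuropeptides measurable in place. That means loading under isopropanol, purging with liquid CO₂ for 4 min, holding above 1200 psi and 31 °C for 4 min, and bleeding slowly with the chamber warm. I'll photograph before rinsing and after drying, and report no detectable bridge only if the tissue beneath the dark strip is unbroken. Even then I couldn't say that none has formed without confirming it by staining, because brain peptide signals are very weak at day four and a 50 μm raster could miss a thin bridge.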